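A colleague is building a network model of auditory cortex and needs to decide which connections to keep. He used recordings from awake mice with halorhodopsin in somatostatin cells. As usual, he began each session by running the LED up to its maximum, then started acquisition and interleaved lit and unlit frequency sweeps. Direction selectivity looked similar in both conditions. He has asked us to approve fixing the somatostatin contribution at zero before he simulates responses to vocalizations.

These recordings cannot justify that zero, because the strongest light came before any saved data. Heavy interneuron suppression can extinguish sound responses and push cortex into irreversible bursting. Somatostatin cells seem to sharpen selectivity by curbing recurrent activity, so once that activity is disrupted, silencing them may change little. His interleaved controls would share the disruption, and every vocalization simulation would inherit the error.

We cannot say that this happened. The persistent change rests on an unquantified observation from one laboratory, its effect on tuning is inferred, and findings with bright light are inconsistent across groups. Nor does his LED setting reveal how much silencing he achieved. He should inspect the unlit trials for weak responses and sparse bursts, although surgical damage can look similar. Without an earlier baseline, the null remains unresolved.

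We recommend repeating the measurement in unexposed mice.

1. Document sustained spontaneous activity and reference sound responses before switching on the LED.
2. Deliver short pulses without sound, beginning dim. Go no higher than the first level that clearly lifts firing, and use it all session. For eNpHR3.0 at 595 nm, this may be 1–3 mW/mm² at the surface.
3. Confirm that the spontaneous population increase, 100 × (on − off)/off, lies within 25–100%.
4. Interleave sweeps covering roughly 5–40 octaves/s, with light leading the sound by 500 ms and outlasting it by 300 ms.
5. Remove each condition's own baseline, taken over the 200 ms before sound, and set negative values to zero. Compare |U − D|/(U + D), using the upward and downward responses.
6. Verify that unlit firing rates, burstiness, and evoked responses agree before calibration, after calibration, and at the close.

Only sessions that pass the last check should constrain the model, and he should simulate the manipulation as partial suppression. Even a null in those sessions would not establish zero contribution. Meanwhile, he should leave the parameter free and show how his vocalization predictions depend on it.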